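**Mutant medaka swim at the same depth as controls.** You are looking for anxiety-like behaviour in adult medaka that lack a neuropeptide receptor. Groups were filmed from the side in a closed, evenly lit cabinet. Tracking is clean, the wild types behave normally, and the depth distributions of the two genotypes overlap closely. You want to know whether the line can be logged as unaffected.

Not yet. A cabinet offers shelter, which may erase even severe bottom-dwelling in a mutant that overreacts to exposure. Wild types can behave identically inside and outside, so they cannot validate the cabinet.

Film fresh groups of both genotypes enclosed and uncovered in the middle of the room, matching tank, water depth and brightness. Score all three depth thirds, since enclosure can also reveal surface-dwelling. Compare the mutant-minus-control difference between settings, with groups as replicates. Log a negative only if both intervals exclude a meaningful effect. The evidence comes from one zebrafish gene family, so this comparison is your check for medaka.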